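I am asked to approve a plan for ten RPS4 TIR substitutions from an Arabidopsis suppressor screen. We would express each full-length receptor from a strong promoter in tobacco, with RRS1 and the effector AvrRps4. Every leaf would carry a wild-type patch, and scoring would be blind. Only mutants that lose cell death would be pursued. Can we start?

Leaves vary in responsiveness, but a wild-type patch on each takes care of that.

I'm less comfortable judging a possibly weakened protein while making so much of it, since quantity can cover for poor performance. Mice with a domain deleted from a transcription factor can make extra mutant protein, possibly through lost self-repression, and so understate what the domain does.

My equivalent would be a faulty receptor that still kills its patch, and I'd drop a real suppressor. This assay does miss such alleles, perhaps a third on thin evidence. Overexpression is only a candidate explanation, since the complete complex may also signal differently from the domain alone.

We need a second format first. I'll put all ten changes into the autoactive TIR fragment, residues 1–250 with C-terminal GFP, and infiltrate without partner or effector. Wild-type fragment and GFP go on the same leaf, for scoring around day three. I'll blot both formats before the tissue collapses. Any normally accumulating mutant that reproducibly kills less in either test stays on our list as impaired.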